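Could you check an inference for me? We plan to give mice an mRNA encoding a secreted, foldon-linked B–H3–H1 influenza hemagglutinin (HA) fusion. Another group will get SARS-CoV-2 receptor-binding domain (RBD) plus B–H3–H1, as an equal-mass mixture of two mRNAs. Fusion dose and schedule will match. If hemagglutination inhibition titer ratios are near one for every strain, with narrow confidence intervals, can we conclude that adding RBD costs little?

Most people would ask whether you have diluted the influenza dose, but yours is the same in both groups.

The more interesting issue is that you are adding a component to a working chain. A protein can lose activity when something is tethered ahead of it, perhaps because it needs that end free to fold. Fusing RBD in front of B HA lowers B titers and can lower H3 titers too, despite foldons and long linkers.

That requires a shared polypeptide, however. Your RBD is translated from its own message, so B HA still leads its chain in both groups.

You could therefore conclude that RBD costs little at this dose in mice, within the limits of your intervals. The rule of putting B HA directly after the signal peptide and new antigens at the C-terminus governs fused additions. Run your mixture as planned.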